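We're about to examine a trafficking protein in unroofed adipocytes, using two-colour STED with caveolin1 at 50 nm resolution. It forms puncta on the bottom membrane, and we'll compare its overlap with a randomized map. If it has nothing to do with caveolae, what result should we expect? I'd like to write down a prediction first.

You're using position to stand for attachment, which overcounts wherever unattached things regularly occupy nearly the same place. In membrane simulations, free and lipid-bound calcium can share a depth, and only counting direct contacts separates them.

So don't predict chance overlap. Fibroblast caveolae often flank clathrin coats, and I suspect yours do too. A clathrin protein could then beat your randomized map, and a uniform membrane control, and be declared caveolar.

In fibroblasts, such proteins can reach about 20% of caveolae, as real subset partners do. Your figure may differ. Check by adding clathrin as a third colour on the same membranes and scoring each caveola separately. If your protein belongs to clathrin, it should follow those coats and fall towards background at isolated caveolae.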